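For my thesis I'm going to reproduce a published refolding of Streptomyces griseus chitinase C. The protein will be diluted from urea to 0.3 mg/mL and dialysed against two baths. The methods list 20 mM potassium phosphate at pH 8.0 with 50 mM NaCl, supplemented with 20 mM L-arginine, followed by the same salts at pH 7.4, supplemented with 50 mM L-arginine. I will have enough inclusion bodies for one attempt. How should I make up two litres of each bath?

Phosphate at pH 8 has little capacity left to absorb base. Its relevant pKa is near 7, so only about 2 mM of a 20 mM solution remains in the acid form. Adding 20 mM arginine free base consumes that reserve, leaving roughly 2 mM arginine with its amino group protonated and 18 mM without. That group's pKa is near 9, giving

pH ≈ 9 + log(18/2) ≈ 10.

The bath therefore works about two units above its nominal pH. Bench experience with this chitinase is that the alkalinity is part of what prevents aggregation, so the customary final adjustment with acid takes protection away.

The order of preparation follows from this. Set two litres of phosphate and NaCl to pH 8.0, then dissolve 6.96 g of arginine in it. Set the second two litres to pH 7.4, then add 17.42 g. Use the free base, because the hydrochloride will not raise the pH. Record the readings before and after each addition for your thesis. Leave both baths untitrated, and dialyse cold for 16 hours in the first and 6–12 hours in the second.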